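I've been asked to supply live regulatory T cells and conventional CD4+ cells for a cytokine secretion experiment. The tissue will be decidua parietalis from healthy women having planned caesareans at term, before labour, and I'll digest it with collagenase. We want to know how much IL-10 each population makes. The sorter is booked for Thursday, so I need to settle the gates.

Most people would borrow the CD25-high CD127-low gate from blood. But some Tregs in collagenase-digested human term decidua express CD127, and I'd discard any above the cutoff. A workable start is CD25-high CD26-low for Tregs and CD25-low/intermediate for conventional cells.

Results differ between labs, so I'll stain an aliquot for CD4, CD25, CD26 and CD127, fix it, and add FOXP3 and Helios. Holding the CD25 cutoff constant, I'll compare both Treg gates for purity (the share of gated cells that are double-positive) and recovery (the share of double-positive CD4+ cells captured). Those figures will decide Thursday's gate.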